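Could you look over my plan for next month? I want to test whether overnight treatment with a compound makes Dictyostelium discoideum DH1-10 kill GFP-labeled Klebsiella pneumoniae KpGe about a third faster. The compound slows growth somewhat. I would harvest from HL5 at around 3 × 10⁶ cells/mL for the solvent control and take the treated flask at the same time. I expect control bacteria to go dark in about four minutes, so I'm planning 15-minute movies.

Plan for a much slower control. DH1-10 grown to 2–5 × 10⁶ cells/mL clears KpGe fluorescence with a half-life of roughly a quarter of an hour, so your movies would miss half the events or more. A few minutes is the expectation for sparse cultures. If density explains the gap, as seems likely, your compound could look effective just by holding back growth.

First film solvent controls at 7 × 10⁵ and 3 × 10⁶/mL side by side, with equal amoeba numbers and the same bacteria. Time about 30 bacteria in each, count uptake, and do this twice. If the sparse cells are slow, use them. If only the dense cells are slow and they feed well, use those, because the longer baseline leaves room to see acceleration. Otherwise try sparse cells with shorter intervals and more events.

Then seed the treated flask more heavily so both reach the same counted density. With a slow baseline, film every 30 seconds for two hours in eight independent experiments, confirming similar uptake. For each, take the areas under the Kaplan–Meier curves over 0–75 minutes and report 100 × control / treated, with values above 100 meaning faster killing.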